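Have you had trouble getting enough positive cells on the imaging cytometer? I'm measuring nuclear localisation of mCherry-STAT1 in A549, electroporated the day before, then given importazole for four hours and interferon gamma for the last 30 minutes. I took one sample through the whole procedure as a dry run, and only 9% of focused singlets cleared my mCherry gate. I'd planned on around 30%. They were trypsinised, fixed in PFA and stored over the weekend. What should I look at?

Low delivery or poor survival after electroporation is the likeliest explanation, but check the gate first because you can do that with the data you have. mCherry usually survives PFA and a weekend in cold, dark PBS reasonably well.

1. Look at images of cells just below the gate. If they show convincing cellular fluorescence, you are excluding dim positives. Set the threshold at about the 99.5th percentile of mock-electroporated cells fixed the same way. Check that the 561 nm laser is on, if fitted, since 488 nm excites mCherry poorly, and that your singlet gate isn't excluding larger positive cells.

2. Electroporate again with a plain fluorescent protein plasmid alongside, and measure both live at 24 hours with a viability dye. If both are low, optimise the pulse and use subconfluent cells with concentrated, endotoxin-free DNA. If only STAT1 is low, try a fresh prep, titrate the DNA and compare 24 with 48 hours.

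3. In that same run, compare DMSO with importazole, both with interferon, and collect the floating cells. Recently electroporated cells may detach under treatment, taking your positives with them. If so, allow 48 hours of recovery or lower the dose. Importazole can also lower the levels of some transiently expressed proteins, nudging dim cells below the gate. That may not apply to your construct in A549, so compare whole-cell mCherry intensity between the two arms.

4. Split one sample and read it live, freshly fixed and after storage. If the signal falls, fix for 10 to 15 minutes in 2 to 4% methanol-free formaldehyde, wash into PBS and run within a day. Avoid storing cells in fixative.

You may be able to proceed even at 9%. Collecting 20,000 focused singlets gives 1,800 positives, plenty for a nuclear similarity score. Resuspend about a million cells in 50 µl to keep acquisition quick, and confirm that interferon shifts the score in your gated cells. Dim to moderate expressers often respond most cleanly. Keep the time from trypsin to fixative short and consistent.

If you don't need the tagged construct, stain endogenous STAT1 after PFA and methanol. A549 respond well to interferon gamma, and nearly every cell becomes usable.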